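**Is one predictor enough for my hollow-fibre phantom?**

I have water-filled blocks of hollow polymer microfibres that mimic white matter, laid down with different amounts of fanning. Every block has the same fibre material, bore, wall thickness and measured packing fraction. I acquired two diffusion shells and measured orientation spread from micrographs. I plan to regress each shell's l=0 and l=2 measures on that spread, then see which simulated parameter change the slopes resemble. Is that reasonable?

**Best answer:** Yes, go ahead. The time to worry is in real white matter, where heavily fanned regions often contain less myelin. There, density leaks into the spread slope and nudges l=0 enough to favour a change in compartment fractions, unless you regress on both together.

Your blocks share one packing fraction and fibre geometry, so density cannot travel with fanning, and a constant covariate would only duplicate the intercept. Fit an intercept plus centred spread and match the slopes as planned. Expect l=2 to decline while l=0 holds steady.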